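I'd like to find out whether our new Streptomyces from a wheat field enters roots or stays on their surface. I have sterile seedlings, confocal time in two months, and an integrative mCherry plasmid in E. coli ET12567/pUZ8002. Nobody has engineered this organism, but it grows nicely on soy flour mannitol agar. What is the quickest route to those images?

Most people would mate on soy flour mannitol and adjust cell numbers after each failure. That could consume your two months, because the agar itself can prevent you from getting any tagged clones. Run casein starch plates in parallel immediately, with 10 mM MgCl₂ in both media; nobody can yet predict which your isolate needs. Add methylating S17-1 as a second donor, for a possible gain above tenfold. Save plates for ten days at least, and restreak late, shiny, bald colonies under selection without added magnesium. Confirm integration, then image inoculated roots against wild-type controls.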